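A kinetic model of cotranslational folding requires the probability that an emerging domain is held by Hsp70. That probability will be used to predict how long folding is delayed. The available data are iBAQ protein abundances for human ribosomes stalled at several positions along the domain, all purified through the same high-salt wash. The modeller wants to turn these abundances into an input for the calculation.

Protein abundance counts every Hsp70 on a particle, wherever it sits. At chain length L, define

O(L) = iBAQ(Hsp70) / mean iBAQ(60S proteins).

Let C(L) be the original chain occupancy, r the fraction surviving purification, and B the binding elsewhere. Then

O(L) = rC(L) + B.

Treating O as a lower bound on C is guaranteed only when B is zero. But salt can remove the 40S, apparently offering Hsp70 new ribosomal sites. O can thus be positive even when C is zero, producing a fictitious folding delay.

Three tests follow. First, interface binding requires exposure, so apply the same normalisation and look for depleted 40S, recovered eIF6 and a chain value near one. Second, B should be roughly constant, whereas C generally changes with folding, so compare lengths alongside eIF6. Third, because abundance cannot separate the terms, map DSBU crosslinks against all proteins present, confirming that the chain yields links somewhere.

Flat O with only ribosomal contacts suggests that B dominates, so leave C undetermined. Varying O with chain contacts supports binding, although r remains unknown. The proposed origin of B is thinly tested, and cellular C requires gentler or in-cell measurements.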